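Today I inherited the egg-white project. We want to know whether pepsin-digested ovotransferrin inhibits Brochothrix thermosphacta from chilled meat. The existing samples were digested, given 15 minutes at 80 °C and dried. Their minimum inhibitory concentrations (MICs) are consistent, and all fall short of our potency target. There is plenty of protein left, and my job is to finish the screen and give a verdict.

I cannot reject this protein until I have tested an unheated digest. With lactoferrin, stopping pepsin by heat can cost around twentyfold in potency even though lactoferricin is heat stable, perhaps because other components carry the activity. That evidence is thin and may not extend to ovotransferrin, but samples that were all heated cannot tell me.

I will split three fresh digests, heating half of each as before. I will stop the other half by slowly stirring in 1 M NaOH to a steady pH of 8.0. Then I will match pH and salt, freeze-dry without fractionating, and check digestion by SDS-PAGE. The plates will include intact ovotransferrin and a salt-matched enzyme blank, with one endpoint and all doses expressed as starting protein.

If heated MIC divided by unheated MIC is repeatedly four or more, heating is probably costing us activity. One doubling is just scatter. My verdict will rest on the unheated material, and a pass will still need confirming on meat.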